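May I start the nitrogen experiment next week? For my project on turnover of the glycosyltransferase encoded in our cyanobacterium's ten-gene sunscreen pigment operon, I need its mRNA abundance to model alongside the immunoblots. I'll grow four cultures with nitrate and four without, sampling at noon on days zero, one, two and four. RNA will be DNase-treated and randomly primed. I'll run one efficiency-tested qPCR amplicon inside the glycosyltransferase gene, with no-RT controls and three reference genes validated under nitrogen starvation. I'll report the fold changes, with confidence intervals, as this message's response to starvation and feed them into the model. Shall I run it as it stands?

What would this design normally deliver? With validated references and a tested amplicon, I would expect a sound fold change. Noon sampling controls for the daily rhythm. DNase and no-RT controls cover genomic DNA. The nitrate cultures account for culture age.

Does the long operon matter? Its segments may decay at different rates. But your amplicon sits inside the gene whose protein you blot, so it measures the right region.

Does anything you intend to claim depend on the other nine genes? It would if you called the result the response of the operon, or of sunscreen synthesis. With unequal decay, internal promoters or early termination, genes transcribed together can rise, fall or stay flat under the same stress, so one cannot safely speak for the rest. A claim about the pathway would need each gene measured, along with the pigment.

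But you will report this message's response and model it against its own protein. Suppose the glycosyltransferase message rose while its neighbours fell. The rise would still be the right input, because that is the RNA from which your protein is made. Measuring the neighbours would not change any number you feed into the model.

Is the comparison itself secure? Starvation can shift common reference genes, but your three are validated under that very condition. Random priming suits bacterial messages, and four cultures per condition give you biological replication for the intervals. Day zero shows whether the groups started alike.

So yes, run it next week as it stands. Compare starved with nitrate cultures on each day, report the fold changes and confidence intervals as the glycosyltransferase message's response, and use them alongside the immunoblots.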